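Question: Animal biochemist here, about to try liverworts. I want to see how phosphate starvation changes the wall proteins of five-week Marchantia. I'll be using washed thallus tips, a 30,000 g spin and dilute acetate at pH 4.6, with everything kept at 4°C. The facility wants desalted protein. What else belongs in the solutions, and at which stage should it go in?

Best answer: The stage that matters most is when you destroy the compartments that keep reactive ingredients apart. In plants, phenolics then meet enzymes that oxidize them, as in a bruised apple, and the products latch onto nearby proteins. Cold only slows this. You are also working in acid, where the thiols that biochemists rely on at neutral pH are far less reactive.

In Marchantia the phenolics probably stay with the very walls you're collecting, amid abundant oxidases. Whatever the exact mechanism, DTT alone leaves extracts of mature thalli dark brown to black. Affected proteins may go unidentified, and if starvation changes the extent of browning, you could mistake that for regulation.

Have three protectants in place before you break anything: 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone, for which 1% is a reasonable start. TCEP is the reductant that still works at your pH, and the polymer adsorbs phenolics. Add the reductants fresh, with protease inhibitors, to 5 mM acetate containing 0.4 M sucrose, and return it to pH 4.6, since TCEP hydrochloride is strongly acidic. Some light brown color is normal. Don't leave the problem for the desalting stage, because gel filtration won't separate the dark products from your sample.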